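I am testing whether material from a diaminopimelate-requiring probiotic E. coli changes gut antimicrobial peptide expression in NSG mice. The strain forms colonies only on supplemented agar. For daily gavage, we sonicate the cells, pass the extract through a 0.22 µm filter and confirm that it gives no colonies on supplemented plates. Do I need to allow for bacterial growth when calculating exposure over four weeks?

No, you can calculate exposure as the amount per gavage multiplied by the number of gavages. Growth becomes a concern when live auxotrophs enter a host whose trace nutrients may support them, even without reversion. That calls for comparing their nutrient threshold with that of a tolerated strain. Your mice receive a sterile-filtered extract, so it contains no cells for gut diaminopimelate to rescue. Standardize batches by protein content, keep your sterility check, include a buffer control and go ahead.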